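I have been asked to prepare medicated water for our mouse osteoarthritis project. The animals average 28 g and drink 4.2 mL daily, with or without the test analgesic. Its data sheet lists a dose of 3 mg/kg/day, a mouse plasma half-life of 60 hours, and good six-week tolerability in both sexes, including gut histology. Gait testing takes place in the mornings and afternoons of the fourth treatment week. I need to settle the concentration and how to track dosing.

Will the afternoon animals have much less drug on board than the morning ones? That happens when a drug is cleared quickly compared with the daylight hours, during which mice drink little. Meloxicam, with a half-life near 2.3 hours, can drop below its estimated therapeutic range even when the whole daily dose is swallowed.

This compound's half-life is 60 hours, however. Even if the mice drank nothing for twelve hours, they would retain 0.5^(12 ÷ 60), or about 87%. Night drinking will cause only a small ripple. Approaching steady state takes four or five half-lives, roughly ten to thirteen days, so levels will have settled well before testing. Tolerability has already been checked for longer than we need.

Daily intake is therefore a sound guide, and I can use the ordinary calculation. Concentration equals dose times body weight divided by daily volume, giving 3 × 0.028 ÷ 4.2 = 0.02 mg/mL. I'll mix that, weigh the bottles daily, correct for drips with an empty-cage bottle, and keep both testing sessions as scheduled.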